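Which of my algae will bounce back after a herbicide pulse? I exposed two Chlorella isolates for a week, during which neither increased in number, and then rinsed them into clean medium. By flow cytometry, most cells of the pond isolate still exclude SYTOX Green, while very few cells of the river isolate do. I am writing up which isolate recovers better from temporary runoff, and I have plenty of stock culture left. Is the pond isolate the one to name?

You cannot name either yet. SYTOX exclusion shows that a membrane is intact, and a stalled cell can keep its membrane long after it has lost the capacity to divide. Meanwhile, a handful of competent river cells could repopulate a flask. Recovery could run in the opposite order to your staining.

Repeat the exposure with independent flasks for each isolate and dose, perhaps a dozen each, plus solvent controls. At rinsing, record intact cells per millilitre as well as percentages. Choose a deadline and a cell density that will count as regrowth, then count weekly. Confirm that the controls grow and that each positive grows again after transfer.

For each isolate, divide the number of regrown flasks by the number started, and attach an exact binomial interval. Base your conclusion on those fractions, adding flasks if the comparison remains too uncertain. Hold the negatives for a few extra weeks and describe them as not regrown by that date.

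Some treatments show no such mismatch, and recovery rates from other organisms will not tell you whether yours does.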